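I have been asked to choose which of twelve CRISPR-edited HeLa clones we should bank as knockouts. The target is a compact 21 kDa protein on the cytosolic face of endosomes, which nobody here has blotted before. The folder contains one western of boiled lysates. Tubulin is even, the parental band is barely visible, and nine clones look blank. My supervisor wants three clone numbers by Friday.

Those blanks could include clones that still make the protein. Boiling can wipe out a faint band even for a small, globular protein on a membrane, and tubulin may survive regardless. Whether mine is susceptible needs testing. I'll sonicate fresh parental cells on ice with protease inhibitors, add reducing Laemmli buffer, and split the lysate between 15 minutes at room temperature and 5 minutes at 95 °C. Equal amounts go on one gel, with a sequence-confirmed null treated likewise. Then I'll rescreen all twelve using whichever treatment gives the stronger specific band.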